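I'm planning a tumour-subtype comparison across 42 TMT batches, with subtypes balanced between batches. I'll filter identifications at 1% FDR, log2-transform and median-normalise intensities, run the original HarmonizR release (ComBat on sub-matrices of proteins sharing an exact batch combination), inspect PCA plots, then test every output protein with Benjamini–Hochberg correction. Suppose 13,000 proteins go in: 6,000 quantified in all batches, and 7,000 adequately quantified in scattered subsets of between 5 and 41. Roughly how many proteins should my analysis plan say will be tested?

The 6,000 complete proteins form one sub-matrix and will be corrected. The others need a partner with exactly the same batch combination, because ComBat borrows information across proteins and the original HarmonizR drops those left alone.

With a few batches that would cost little, but 42 allow an enormous number of patterns. There are 42 ways to miss one batch, 861 to miss two and 11,480 to miss three. With scattered missingness, proteins missing one batch will usually find partners, some missing two will, and nearly all the rest will be unique. An even spread across 5 to 41 batches would retain roughly 200 to 250 of the 7,000, with more surviving if many are almost complete. Your PCA could look excellent despite this loss.

Your plan should therefore say roughly 6,000 to 6,500 proteins, about half the input, biased towards abundant ones. Count the batch patterns beforehand for the exact figure. To test most of the remainder, use a later release with unique-combination rescue and blocking, or fit each protein with subtype and batch terms.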